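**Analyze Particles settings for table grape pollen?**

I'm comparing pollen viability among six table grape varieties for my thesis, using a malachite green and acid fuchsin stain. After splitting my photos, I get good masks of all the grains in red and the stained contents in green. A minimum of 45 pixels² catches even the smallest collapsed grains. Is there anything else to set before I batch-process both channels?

Keep 45 for red, but choose a higher minimum for green. In some grape varieties, viable grains have small pink bubbles attached, probably escaped cytoplasm. These show up in green alone, so any that clear your cutoff become extra viable grains. With f counted bubbles per viable grain, your result is multiplied by 1 + f. For example, f = 0.2 would turn 65% into 78%, enough to invent a varietal difference that replication won't remove.

Measure real viable grains and bubbles in all six varieties, and put the green minimum just under the smallest viable grain. Collapsed grains stay in your red total. Keep the other limits broad, count around 1,000 grains per sample, and take 100 × total green / total red.

How much this helps depends on your material, so try both green settings and view the outlines on your photos. Only whole grains that also count in red should remain. Verify each variety against a hand count, and score by eye wherever bubbles reach the size of viable grains.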